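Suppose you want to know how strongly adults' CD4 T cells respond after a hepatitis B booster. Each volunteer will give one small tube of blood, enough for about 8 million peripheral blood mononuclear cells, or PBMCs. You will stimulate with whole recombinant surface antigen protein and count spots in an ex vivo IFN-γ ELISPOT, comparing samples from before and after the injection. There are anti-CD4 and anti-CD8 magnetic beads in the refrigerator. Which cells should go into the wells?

With so little blood, you might wonder whether ordinary depletion wastes something you need. Sometimes it does. When you want both CD4 and CD8 responses to peptides of about 18 residues, depleting two separate halves takes twice the blood of one anti-CD8 separation with both fractions plated. The CD8 cells work with their beads attached, an equivalence established for M-450 beads and known herpes simplex virus 2 responses.

But look at what we are putting in the well. It is a whole protein, which has to be taken up and processed before a T cell can recognize it. We need antigen-presenting cells. And our question concerns CD4 cells alone, so discarding the CD8 cells costs us nothing. The familiar preparation, CD8-depleted PBMCs, is exactly right. It leaves the CD4 cells together with monocytes, B cells and dendritic cells.

So count your PBMCs and add washed anti-CD8 beads. With M-450 Dynabeads, use about five per expected CD8 cell and mix for 20 minutes at 4°C. Put the tube on the magnet, transfer the unbound cells, and throw the beads away. You can confirm by flow cytometry that more than 95% of the CD8 cells are gone.

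Next, resuspend in 1 ml of medium per 5 million starting PBMCs and dispense 100 µl into each coated well. Your 8 million cells will fill about 16 wells, enough for replicates with protein, medium alone and a positive control. Use the dose and incubation time your laboratory has established for this protein. Develop the plate, subtract background, and express both visits as spots per 500,000 starting PBMCs.

Would pulling out the CD4 cells directly be tidier? It would separate them from the presenting cells they need, and bead-selected CD4 cells give substantially fewer spots even with peptides. For this experiment, deplete CD8 cells as usual and plate what remains.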